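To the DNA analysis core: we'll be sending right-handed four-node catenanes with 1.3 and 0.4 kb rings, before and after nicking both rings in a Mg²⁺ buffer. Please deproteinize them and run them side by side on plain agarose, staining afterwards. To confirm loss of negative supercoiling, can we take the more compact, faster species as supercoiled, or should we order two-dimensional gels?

Compactness is an indirect sign of strain, and can deceive when a measurement reshapes the object. These same catenanes lose most of their plectonemes when adsorbed on Mg²⁺-treated mica, and there the nicked form looks more bunched, probably because it is free to adopt a positive loop induced by the link.

That inversion depends on adsorption, however, and your samples will be moving through a hydrated gel. They keep their plectonemes there, and a supercoiled catenane runs ahead of its fully nicked counterpart in the standard way.

The ordinary gel is enough. We'll load adjacent lanes, and you can read the shift to the slower band as loss of supercoiling.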